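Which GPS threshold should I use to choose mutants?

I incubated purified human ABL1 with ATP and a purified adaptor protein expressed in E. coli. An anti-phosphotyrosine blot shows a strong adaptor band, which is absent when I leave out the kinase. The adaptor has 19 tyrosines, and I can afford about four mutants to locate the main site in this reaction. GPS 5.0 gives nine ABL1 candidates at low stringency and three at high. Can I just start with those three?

Yes, use high stringency and start with those three.

There is a setting in which strict GPS 5.0 tyrosine cutoffs cause trouble. When you compare many kinases across a human phosphoproteome, tightening the false-positive rate from 15% to 4% makes their predicted substrate sets overlap more, possibly because different models give their best scores to the same well-studied sites. Enrichment then struggles to say which kinase was responsible, and you need to measure overlap before choosing a threshold.

Your tube contains one kinase, and the signal depends on adding it. A tyrosine that also scores well for SRC or EGFR creates no ambiguity, because neither enzyme is present. You simply need a short list with few false leads, which is what a strict cutoff is for.

1. Confirm that you submitted the sequence of the actual construct, including any tag or linker, and that the residue numbering matches your plasmid.
2. Keep the three high-stringency ABL1 sites. If a structure is available, check whether they are exposed or lie in flexible regions.
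3. Make each single tyrosine-to-phenylalanine mutant, and use your fourth construct for the triple mutant.
4. Purify them alongside the wild type and check that they are similarly soluble and intact, since misfolding can change phosphorylation.
5. Run matched reactions over a short time course, keeping your control without kinase. Normalise the phosphotyrosine signal to total adaptor and avoid saturated exposures.
6. Compare the mutants. A large drop in one single mutant points to a main site, while a large drop only in the triple suggests that several contribute. If the triple stays strongly phosphorylated, move down the score ranking or map the sites by mass spectrometry.

The strict setting can miss real sites, so the other tyrosines are not ruled out. It does give you a sensible order in which to test them.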